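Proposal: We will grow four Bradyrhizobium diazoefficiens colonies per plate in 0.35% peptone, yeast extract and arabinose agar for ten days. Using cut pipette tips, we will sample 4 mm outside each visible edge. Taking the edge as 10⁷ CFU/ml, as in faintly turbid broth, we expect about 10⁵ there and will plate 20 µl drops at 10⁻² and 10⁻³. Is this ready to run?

Review: Your dilutions rest on a number imported from another setting. Such numbers carry their home conditions with them and pull predictions toward those conditions. Gene editors, for instance, expect few edits when a repair template matches DNA far from the cut, yet the parasite Plasmodium knowlesi yields plenty, probably because it lacks a competing repair route.

Your imports are broth's visibility threshold and a steep decline beyond it. Thin, hazy agar may conceal more cells, and some probably swim ahead, so your estimate will run low and your drops will be too crowded to count.

In this system, clear agar 4 mm out holds about 10⁷ CFU/ml, roughly 100 times your figure, and gaps between colonies hold about 10⁸. Disperse 100 µl of agar in 900 µl of diluent, and plate triplicate drops at total dilutions of 10⁻² through 10⁻⁶. Count after about five days, expecting around 20 colonies per drop at 10⁻⁴.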